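Does finding a gene's RNA show that a cell makes its protein? In mouse thymus, routine qPCR can detect a supposedly restricted transgene in many cell types. One possible explanation is that it registers the opposite, noncoding strand too. Controls without reverse transcriptase cannot expose this, because both strands are real RNA.

The general difficulty is that two forms of a substance can give one signal, while the customary control tests for something else.

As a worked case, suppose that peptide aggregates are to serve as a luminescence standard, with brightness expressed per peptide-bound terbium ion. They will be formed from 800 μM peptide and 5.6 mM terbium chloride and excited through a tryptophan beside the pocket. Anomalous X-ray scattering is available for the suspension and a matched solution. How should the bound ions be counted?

The available probe recognises an element regardless of its partners. Whenever only one form is wanted, the remaining forms become an overcount. Peptide-bound terbium is the counterpart of coding RNA, and salt that probably accumulates in the aggregates is the other strand. The matched solution corrects only for salt at its bulk concentration. Too many ions would enter the denominator, making each seem too dim.

The obvious model, a homogeneous sphere, makes exactly this assignment and can overstate binding by about an order of magnitude. Instead, describe each sphere as peptide–terbium complex, peptide-free terbium chloride and water, and count only the ions in the complex. Whereas a primer can select one RNA strand, no fit uniquely selects one metal pool. Therefore pellet, wash and redisperse some aggregates, measure terbium by ICP-OES and peptide by ultraviolet absorbance, and adopt that ratio if the fitted one is poorly constrained.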